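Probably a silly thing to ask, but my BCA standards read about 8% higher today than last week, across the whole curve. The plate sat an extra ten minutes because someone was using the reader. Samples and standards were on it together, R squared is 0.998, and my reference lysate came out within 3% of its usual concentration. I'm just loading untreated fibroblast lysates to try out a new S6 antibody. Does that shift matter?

No, the shift doesn't matter, and you can use today's concentrations. The BCA reaction has no fixed endpoint, so color keeps developing while the plate waits, especially if it is still warm. An extra ten minutes can readily account for 8%. Your samples and standards developed together, so the increase cancels when you calculate from that plate's curve, and your reference lysate landing within 3% confirms it.

Go ahead and load the gel. For a first try with an S6 antibody, 10–20 µg on a 12% or gradient gel is plenty, and you should see a band at about 32 kDa. If you have spare lanes, load 5, 10 and 20 µg, because S6 is abundant and this will show you where the signal starts to saturate.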